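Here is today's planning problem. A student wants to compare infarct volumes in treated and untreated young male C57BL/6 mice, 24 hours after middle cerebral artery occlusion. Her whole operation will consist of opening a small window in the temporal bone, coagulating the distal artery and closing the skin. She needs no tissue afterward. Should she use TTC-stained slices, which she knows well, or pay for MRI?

Before we choose a readout, let's ask what this operation can injure. You may remember that in mouse filament models, closing the common carotid, even briefly, can also infarct the posterior cerebral artery territory. An affected animal can have about twice the lesion. Results differ between labs, so people using filaments should check their own mice for hippocampal and thalamic infarcts.

But look at where our student is working. She reaches the artery through the skull. Both carotids keep flowing, and no filament passes the origin of the posterior artery. That source of extra injury is absent, and she has no reason to redesign her surgery.

So this is an ordinary choice about cost and purpose. MRI is valuable when you want to follow a living animal over time. She has one endpoint, and TTC shows a 24-hour infarct well. She should use TTC, trace the pale tissue without knowing the treatment, multiply the summed areas by slice thickness, and correct for swelling before comparing her groups.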